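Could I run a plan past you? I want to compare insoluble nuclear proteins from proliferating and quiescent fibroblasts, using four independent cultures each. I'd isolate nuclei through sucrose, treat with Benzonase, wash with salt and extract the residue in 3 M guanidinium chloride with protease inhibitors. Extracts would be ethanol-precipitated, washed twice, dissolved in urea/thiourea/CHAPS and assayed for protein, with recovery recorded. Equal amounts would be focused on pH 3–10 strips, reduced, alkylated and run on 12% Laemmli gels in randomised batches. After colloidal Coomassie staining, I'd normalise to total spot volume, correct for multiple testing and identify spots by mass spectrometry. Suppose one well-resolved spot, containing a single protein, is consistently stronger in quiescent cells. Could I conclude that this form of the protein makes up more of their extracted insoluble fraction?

Coomassie intensity roughly tracks the mass of protein at one position, so I want to know what could darken that position without this form being more abundant. A second protein migrating there is the obvious candidate, but you specify a well-resolved spot containing only one. A modification could move protein into it from a neighbouring spot, but that would be a real increase in this form, which is all you claim.

Could the preparation create the difference? Residual guanidinium would disrupt focusing and precipitate with SDS, but it is soluble in ethanol, so precipitation and two washes should remove it. Benzonase deals with nucleic acids that would cause streaking. Urea can carbamylate proteins and generate extra spots, although ordinary cool handling limits this, and randomised batches give it little reason to favour quiescent samples. Proteolysis could produce a fragment, but the inhibitors and denaturing extraction reduce that risk, and mass spectrometry combined with apparent size should help expose one.

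The denominator deserves more thought. Histones, very large proteins and poorly soluble ones will be under-represented on these gels, so total spot volume describes the protein that resolves. If abundant spots disappeared during quiescence, an unchanged protein would gain a larger share. That would undermine a claim about copies per cell, but a larger share is exactly what you propose to report. Equal loading and recorded recoveries also mean that a large imbalance in lost or unresolved protein should be visible in data you already collect.

Finally, quiescence might change how readily the protein survives the salt wash. That would alter the composition of the insoluble fraction as you have defined it, so it fits your conclusion too.

I would go ahead as planned. I am reasonably confident that a consistent, statistically supported difference would show this form makes up more of the extracted insoluble fraction, as resolved on your gels. The risk that handling alone would produce such a result seems small.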